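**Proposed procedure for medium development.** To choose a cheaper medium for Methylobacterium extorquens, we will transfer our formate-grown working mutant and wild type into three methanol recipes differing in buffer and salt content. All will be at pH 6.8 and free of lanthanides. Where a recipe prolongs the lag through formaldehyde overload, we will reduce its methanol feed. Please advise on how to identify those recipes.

**Comments.** Overload is a state of the cell interior, and your treatments might also alter how easily substances get out. Anything that eases their exit can raise the surrounding concentration without any backlog within. Judged by supernatant, such a recipe would seem to cause overload, and you could cut the feed to cells already losing carbon.

Lagging cells can spill several times the normal formaldehyde while their own pool and survival are unaffected, so test each recipe directly:

1. Start both strains near OD600 0.2.
2. Every two to three hours, plate dilutions and pellet 5 mL, saving the supernatant for Nash.
3. Bead-beat the drained pellet, assay the cleared lysate with Purpald, and normalise to cell volume.
4. Try reduced feed where internal formaldehyde exceeds that of promptly growing controls and viable counts fall.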